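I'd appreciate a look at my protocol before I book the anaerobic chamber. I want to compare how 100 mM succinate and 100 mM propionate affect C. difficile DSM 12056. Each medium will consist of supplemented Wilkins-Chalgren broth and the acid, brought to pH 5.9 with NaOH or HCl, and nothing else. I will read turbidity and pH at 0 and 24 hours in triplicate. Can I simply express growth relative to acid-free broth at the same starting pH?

The detail that matters is your ingredient list: you set the pH by titration and add no buffer. These comparisons can mislead when the broth carries 100 mM phosphate, which leaves this strain unharmed at your pH but makes succinate strongly inhibitory and intensifies the effect of propionate. You have no such addition, so there is no reason to run a series of buffer concentrations.

Inoculate all tubes equally from one preculture, and keep an uninoculated blank of each medium. After 24 hours, subtract the appropriate blank and divide each acid culture's turbidity by the mean for the acid-free cultures. Report the average and spread of those fractions, and repeat with fresh precultures on other days. Expect little change with succinate and a loss of more than half with propionate.

Put your planned pH readings beside the growth values, since pH can move during incubation, and describe the results as growth from a starting pH of 5.9. Your acid-free broth is the right reference, so go ahead with the protocol as written.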